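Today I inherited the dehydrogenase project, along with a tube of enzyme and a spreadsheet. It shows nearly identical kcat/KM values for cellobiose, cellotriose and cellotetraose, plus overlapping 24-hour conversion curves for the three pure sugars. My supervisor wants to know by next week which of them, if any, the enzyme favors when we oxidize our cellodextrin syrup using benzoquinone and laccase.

I am tempted to answer "none," but nothing in that spreadsheet made the sugars compete. An enzyme can handle them alike separately and still take the longest first when they are together. Nobody knows why, and the support is too thin to make it a rule, so I need to watch the mixture itself.

I'll run the three singles and an equimolar blend in triplicate, at 5 mM per sugar in 10 mM ammonium acetate with 0.2 mM benzoquinone. Dehydrogenase goes in near 1 mU per micromole of sugar, with laccase at three times that activity. Both get tripled in the blend to keep enzyme per reducing end equal.

Timing could ruin this, since full conversion erases any difference. I'll pilot 1, 3, 7 and 24 hours, then move the early points as needed.

I need standards for the acids, which I can make by oxidizing each sugar completely with oligosaccharide oxidase and catalase. Then I'll measure all six compounds by hydrophilic interaction chromatography with evaporative light scattering, using six quadratic curves.

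If I need speed, negative-ion electrospray with ammonium chloride will show each deprotonated acid 20 m/z under the sugar's chloride adduct. Acid peak height over the summed pair estimates conversion. That can overshoot by around 20 percentage points mid-reaction, so I must calibrate it against the column.

Before interpreting anything, I'll check that each length's sugar and acid add up to a steady total. Otherwise I might mistake hydrolase contamination for preference.

My answer will be ln(1 − fA)/ln(1 − fB), with f the fraction converted, set beside the efficiency ratio with error bars on both. A steady value fits simple competition, while drift means I should try spiking in products. Meanwhile, I'll tell my supervisor that the efficiencies match but the longer sugars might disappear sooner.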